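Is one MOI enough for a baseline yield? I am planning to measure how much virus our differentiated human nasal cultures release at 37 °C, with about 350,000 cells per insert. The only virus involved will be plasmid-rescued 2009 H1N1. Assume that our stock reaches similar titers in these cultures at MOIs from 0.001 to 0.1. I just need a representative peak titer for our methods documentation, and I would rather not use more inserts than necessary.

The usual first choice would be three inserts at an MOI of 0.01, and that will serve you well.

Extra doses earn their cost when you compare viruses with different stock histories. In nasal cultures, a passaged isolate can seem inferior to a rescued virus at 0.01 or 0.1 and then match it at 0.001. In that situation you would anchor a series at the lowest dose and check any higher-dose deficit against a second, sequence-matched preparation.

You have a single rescued virus, and on your stated assumption its titers are similar across that whole range. There is no ranking to distort, and additional doses would give you much the same number.

For 350,000 cells, use 0.01 × 350,000 = 3,500 TCID50 per insert. Collect apical washes daily until the titers have levelled off or begun to fall, keeping the wash volume constant. Report the mean and spread of the log peak titers, together with the dose, temperature and sampling times. Run your three inserts at 0.01 and save the rest for other work.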